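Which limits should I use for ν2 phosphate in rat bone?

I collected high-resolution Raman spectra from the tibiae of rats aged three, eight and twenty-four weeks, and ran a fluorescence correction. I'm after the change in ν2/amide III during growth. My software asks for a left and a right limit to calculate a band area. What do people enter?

No pair of limits isolates the mineral, so switch to the peak-fitting tool. Bone matrix produces a shoulder around 393 cm⁻¹, running from about 380 to 410 cm⁻¹. A wide window includes it, exaggerating mineralisation most in your youngest rats. If the software draws its baseline from a limit on that shoulder, you lose real phosphate. Even inside 410–460 cm⁻¹, matrix can supply very roughly a seventh of the area.

Here is a recipe, with settings you can adjust.

1. If the background still slopes, remove a line through 370–378 and 495–505 cm⁻¹. Don't stretch to 520–545 cm⁻¹, which is organic too. Crop to 375–500 cm⁻¹.
2. Average your spectra and set up five non-negative Gaussians. Lock the shoulder peak between 388 and 397 cm⁻¹. Let four phosphate peaks start from 420, 430, 450 and 460 cm⁻¹, and restrict their widths, or they will steal the shoulder's intensity.
3. Use that fit as a template for each spectrum, allowing centres and widths little movement.
4. Take ν2 = 1.0645 × Σ(height × full width at half maximum) over the phosphate peaks only. Dropping the shoulder peak is the whole point. Don't read biology into the four separately.

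Then look for leftover bumps at 380–410 cm⁻¹, rerun from other guesses to see that the total holds, and plot shoulder area against amide III, which it should follow. Save the ν1 width as a crystallinity check, since less crystalline apatite has relatively more ν2.

This has been tried on only a little human and bovine bone, without independent mineral calibration, so spare tibiae make useful controls. Bleach one with sodium hypochlorite, and four Gaussians should suffice. Demineralise another with EDTA to see the shoulder directly, and match its amide III to yours to estimate hidden organic signal.

If the fit won't settle, integrate 410–460 cm⁻¹ above the step 1 baseline and disclose the residual bias.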